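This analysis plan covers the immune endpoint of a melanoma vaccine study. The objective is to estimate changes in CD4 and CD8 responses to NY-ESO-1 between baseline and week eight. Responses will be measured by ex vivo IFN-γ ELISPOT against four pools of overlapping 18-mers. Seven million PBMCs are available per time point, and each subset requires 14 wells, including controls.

One anti-CD8 Dynabead selection will supply both assays, whereas parallel depletions would require 14 million cells. CD8 cells will be plated on their beads without accessory cells, which roughly preserves their counts, at 3.3 µg/ml per peptide. CD4 responses will be read from the unbound fraction at 0.33 µg/ml, because bead attachment or the higher concentration may each lower them about threefold. Support for these figures is limited, so both doses will be confirmed beforehand by DMSO-matched titration. Changes will be expressed as spots per 500,000 starting PBMCs.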